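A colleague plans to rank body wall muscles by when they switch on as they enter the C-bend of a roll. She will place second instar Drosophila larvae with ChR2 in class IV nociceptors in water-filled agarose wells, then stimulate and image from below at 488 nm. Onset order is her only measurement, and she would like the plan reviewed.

A hasty review would wrongly send her off to rebuild the lighting. This arrangement does show the facing muscles contracting in about four rolls out of five, which causes trouble when someone needs to see them relax. But she is measuring only onsets on entry into the bend, and those are exactly what the common view shows. She should select the contracting rolls, identify muscles as they brighten and shorten, and confirm that their order repeats from roll to roll. The plan should go ahead with its present trigger and lighting.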